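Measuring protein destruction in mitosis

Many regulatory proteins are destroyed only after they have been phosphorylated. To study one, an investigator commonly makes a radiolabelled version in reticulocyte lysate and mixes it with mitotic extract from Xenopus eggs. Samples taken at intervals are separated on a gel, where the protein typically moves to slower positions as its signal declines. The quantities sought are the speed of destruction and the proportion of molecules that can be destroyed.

The substrate may already be phosphorylated when the assay begins, because reticulocyte lysate contains kinases. Where intermediate phosphorylation triggers destruction and hyperphosphorylation prevents it, such molecules reach safety sooner. Degradation still occurs, but a slow-migrating residue makes the degradable fraction look too small. The remedy is to assay dephosphorylated and untreated substrate in parallel.

During translation, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5. Divide the finished reaction. Reserve one portion, and incubate another with agarose-bound alkaline phosphatase for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Immobilization keeps the enzyme out of the extract. A third portion with plain beads reveals effects of warming and adsorption. Spin each through a column to remove beads and unincorporated methionine.

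Mix 2 µL of each preparation, matched for radioactivity and lysate content, with 18 µL of one extract at 25°C. Withdraw 2 µL samples from time zero through about an hour, including interphase and proteasome-inhibited controls. Run the inputs side by side, and verify that shifts are due to phosphate by treating immunoprecipitated protein with lambda phosphatase. Then calculate:

Fraction remaining = signal in all forms at time t / signal in all forms at time zero.

Compare endpoints as well as rates. The bias is present if treated substrate reaches the top band later and disappears more completely. Otherwise, treatment can be dropped. To test protection, generate the top band in extract with 1 µM microcystin and dilute tenfold into fresh extract with or without the inhibitor. A reversibly protected form persists with it, but shifts down and is degraded without it.

Use one lysate lot, standardize calcium and EGTA, and replicate across extracts. The effect rests on one muscle transcription factor, and protection has not been established in cells. Do not routinely dephosphorylate substrates for fractionated ligase assays, which may lack the kinases needed to restore essential phosphates.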